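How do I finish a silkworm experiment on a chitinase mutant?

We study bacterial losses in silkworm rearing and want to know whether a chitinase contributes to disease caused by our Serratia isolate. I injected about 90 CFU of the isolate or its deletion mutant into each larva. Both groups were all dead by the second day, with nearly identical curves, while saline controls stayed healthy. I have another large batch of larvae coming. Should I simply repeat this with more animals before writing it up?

Spend those larvae on lower doses. When the parent kills everything, a mutant with a modest handicap may also outrun the host's defenses and produce nearly the same curve. More animals do little to fix that, and neither would adding a severely weakened control strain. As little as a threefold reduction can uncover a hidden difference.

1. Find where killing becomes incomplete. Try the parent at about 90, 30, 10 and 3 CFU. This is the essential step, because only the outcome tells you whether a dose is low.
2. Choose the dose that kills roughly 90–95%, and a second about three times higher. Inject both strains at both doses in one session, aiming for more than 50 larvae per group, and keep your saline controls.
3. Check that survivors were probably infected. For a Poisson mean of m cells, the fraction receiving none is exp(−m), and the coefficient of variation is 1/√m. At 10 CFU, doses vary by 32%, which is acceptable, and fewer than one larva in 10,000 is missed. At 3 CFU, one in 20 is missed, which could account for your survivors.
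4. Watch well past day two, until deaths level off. Smaller inocula kill later.
5. Run a log-rank test of mutant against parent separately for each dose. Give both the time to death and the proportion finally alive.
6. Plate the suspensions to confirm equal doses, because a slightly thin mutant suspension can look like a defect. Repeat from independent cultures, and restore the gene if you can.

Weaker killing at both doses points to a substantial role, while weaker killing only at the lower one points to a smaller role. For now, report "no difference was detected at 90 CFU."

The mortality target comes from a small amount of fly work, so rely on your pilot for silkworms. Injection also bypasses the gut, so it cannot tell you whether the chitinase matters when larvae eat the bacteria.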